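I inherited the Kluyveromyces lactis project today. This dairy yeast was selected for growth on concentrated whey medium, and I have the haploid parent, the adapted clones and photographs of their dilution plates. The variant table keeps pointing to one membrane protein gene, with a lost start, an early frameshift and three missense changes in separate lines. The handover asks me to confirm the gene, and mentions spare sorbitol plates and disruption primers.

Those primers are tempting, but what would a sick knockout tell me? I don't know that any evolved allele abolishes function. Even the lost start might allow translation from farther downstream, although that is only a guess. Removing everything could hurt growth on whey while these mutations help it.

So I'll rebuild the start loss, the frameshift and one missense change exactly, at the native locus in the parent. If a marker stays in, my control gets the same insertion. The knockout can come along for comparison.

The sorbitol plates won't do either. Knockout and point mutants could agree on a related stress and diverge on whey. I need the original whey recipe plus unstressed plates, with tenfold dilutions of the parent, rebuilt strains and adapted clones side by side.

A rebuild matching its adapted clone shows sufficiency, whatever the knockout does. The knockout may well match, and I can't put odds on a reversal. I'll also backcross and sequence tolerant and sensitive spore pools, which checks linkage and helps find other contributors if my rebuilds fall short.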